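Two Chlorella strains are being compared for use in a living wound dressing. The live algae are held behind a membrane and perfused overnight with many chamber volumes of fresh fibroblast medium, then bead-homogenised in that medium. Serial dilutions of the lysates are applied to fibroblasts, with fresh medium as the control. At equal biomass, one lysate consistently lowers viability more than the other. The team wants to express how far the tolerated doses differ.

A hasty verdict blaming cultivation residue would dismiss a real difference. At biomass dose c, fibroblasts receive algal material plus r × c of residue, where r is carryover per gram. In dried powders, r can be substantial and variable, which justifies washing before disruption. These algae were never dried, and perfusion replaced their surroundings with the control medium, so r is effectively zero. Damage therefore follows the algal material alone. Titrate the lysates as prepared, find each highest tolerated c over the intended exposure, and report the ratio.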